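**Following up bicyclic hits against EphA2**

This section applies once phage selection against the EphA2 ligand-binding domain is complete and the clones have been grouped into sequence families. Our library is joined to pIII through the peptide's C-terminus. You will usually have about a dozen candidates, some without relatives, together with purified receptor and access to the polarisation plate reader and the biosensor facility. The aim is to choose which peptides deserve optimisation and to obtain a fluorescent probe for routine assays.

The usual first move is to order everything with C-terminal fluorescein, because that end has already carried pIII. Do not rely on this alone. A dye differs chemically from a fusion protein, and multivalent display may mask the cost of attachment. A bicycle can look micromolar with dye at that end yet be nanomolar without it.

1. **Order unlabelled, N-labelled and C-labelled versions.** Use short spacers and keep everything else identical, so differences can be traced to labelling. When funds are short, omit one conjugate and keep the unlabelled peptide.

2. **Titrate receptor into about 1 nM of each conjugate.** Fit anisotropy to the bound fraction f = [S − √(S² − 4RL)]/(2L), where R is total receptor, L is total conjugate and S = R + L + Kd. This accounts for depletion. Suspect the label when the two positions disagree well beyond replicate scatter.

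3. **Measure the unlabelled peptide.** This step matters most, because even perfect conjugate curves describe only conjugates. Use surface plasmon resonance (SPR), or competition with 50–80% of the tracer bound. A weakened tracer works if you use its own Kd. Fit the full competitive equilibrium, as Ki = IC50/(1 + L/Kd) neglects depletion.

4. **Take ambiguous competition results to SPR.** Values clustered near the receptor concentration mean the assay cannot separate tight binders. A peptide that leaves another family's tracer in place may occupy a different site.

5. **Rank and reject on unlabelled affinity.** Avidity lets truly weak clones survive, but one weak conjugate cannot identify them. Take particular care with a family's sole member.

6. **Adopt a probe within a few-fold of its parent's Kd.** Remeasure after adding any other cargo, which may carry its own penalty.

The evidence behind this precaution is narrow and establishes no frequency, mechanism or generally better terminus. If you measure every hit unlabelled, ranking needs no comparison of label positions.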